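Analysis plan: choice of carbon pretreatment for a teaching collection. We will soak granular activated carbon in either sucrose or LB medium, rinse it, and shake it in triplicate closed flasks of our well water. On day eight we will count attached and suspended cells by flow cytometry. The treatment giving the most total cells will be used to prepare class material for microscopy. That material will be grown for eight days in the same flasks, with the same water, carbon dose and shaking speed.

We will rank the treatments directly from the flask counts. Flasks can mislead when the carbon is destined for once-through columns, since LB can win in mineral-limited groundwater batches while sucrose gives more early biofilm under flow. Our class material will itself be grown in closed flasks, so any mineral shortage in the screen will also apply in use. For each flask, we will add attached and suspended cells to obtain a total. We will report the mean and spread for each treatment and adopt the one with the higher mean.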